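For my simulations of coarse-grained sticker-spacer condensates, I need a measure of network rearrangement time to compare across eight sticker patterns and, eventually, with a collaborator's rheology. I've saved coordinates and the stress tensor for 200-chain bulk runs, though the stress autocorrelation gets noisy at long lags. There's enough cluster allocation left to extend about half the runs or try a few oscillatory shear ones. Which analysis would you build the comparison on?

I'd build it on the stress relaxation modulus G(t) from Green-Kubo, because it converts directly to the G′ and G″ your collaborator measures. Use sticker bond lifetimes and chain relaxation as cleaner supporting measures, and spend the allocation on extending runs.

- Average the stress autocorrelation over all five independent shear components, using a multi-tau correlator. Log stress every few steps in the extensions, since sparse sampling wastes statistics.
- Fit the part after the bond oscillations with as few Maxwell modes as it needs, often two, stopping where the signal meets the noise. Use the slowest resolved time as your main number, bootstrap over independent blocks or replicas, and leave differences within error unranked. Calculate the crossover too, if that is what your collaborator reports, but don't rank by it. With two modes, it lies nearer the fast time once that mode's viscosity, Gᵢτᵢ, exceeds about a quarter of the slow mode's. The viscosity-weighted time, ΣGᵢτᵢ²/ΣGᵢτᵢ, also mixes in fast motion, but is a useful summary if the spectrum is too broad for a distinct slow mode.
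- From the coordinates, calculate the sticker contact autocorrelation, with separate cutoffs for forming and breaking to suppress flicker. Count partner exchanges, since rebinding to the same partner relaxes little stress. Check that the slow stress time follows these across patterns, since the fit alone doesn't show that it is network rearrangement.
- Calculate the end-to-end vector autocorrelation for all eight patterns. It averages over 200 chains, so it converges much better and shows how long the stress tail might last.

Extend the runs with the fewest elapsed relaxation times, making sure they cover both fast and slow patterns if possible. Aim for at least 100 terminal times, and expect to need nearer 1,000 for a tight tail. If G(t) still won't converge, rank the patterns by chain relaxation time and check that it tracks the stress time in those that do.

Oscillatory shear is better only if the tail stays buried for a pattern you particularly need. Each run gives one frequency, and the low ones are expensive. In that case, try three angular frequencies around the inverse of the expected slow time, checking linearity at two amplitudes, such as 5% and 10%.

For the experimental comparison, ask for the full G′ and G″ curves and fit them together with the same model. Use ratios to a reference pattern and curves scaled by their slow time, since coarse-grained time doesn't map directly to seconds. Keep the thermostat friction identical throughout, with each pattern at its own coexistence density.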